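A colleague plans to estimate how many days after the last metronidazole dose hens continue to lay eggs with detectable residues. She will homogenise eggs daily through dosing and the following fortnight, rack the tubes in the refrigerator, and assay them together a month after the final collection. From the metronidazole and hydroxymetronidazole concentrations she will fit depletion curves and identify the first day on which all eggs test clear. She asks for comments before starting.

Taken at face value, these data could declare the eggs clear too early. Homogenised egg held at 4 °C for a month typically loses upwards of half its metronidazole and some three quarters of its hydroxymetronidazole. The final eggs with residues carry only a few micrograms per kilogram, which can fall below detection in that time. Disappearance in the tube would be credited to clearance by the hen. The slopes would be distorted too, because earlier eggs would have waited longer.

She should freeze each day's homogenates immediately at −20 °C and split the assays into batches so that every tube is measured within a month of collection. Both compounds last that long frozen, so the curves can then be fitted directly.

Scaling refrigerated results up by an average loss would be unreliable, and cannot turn a non-detection into a concentration. For any tube chilled for weeks, a positive gives only a floor and a negative settles nothing. She should set the first clear day using only promptly frozen or same-day extracted samples.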